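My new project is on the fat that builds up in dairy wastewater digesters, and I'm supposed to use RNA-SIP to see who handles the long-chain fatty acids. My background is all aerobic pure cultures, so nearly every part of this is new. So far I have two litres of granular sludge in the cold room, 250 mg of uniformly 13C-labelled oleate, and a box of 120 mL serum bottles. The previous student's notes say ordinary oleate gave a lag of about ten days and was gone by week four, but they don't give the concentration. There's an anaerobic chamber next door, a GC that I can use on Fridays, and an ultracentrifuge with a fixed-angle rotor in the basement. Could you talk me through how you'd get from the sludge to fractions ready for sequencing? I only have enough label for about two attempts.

I'd rehearse everything with ordinary oleate first, to establish the dose and timing without spending label.

1. Starve the sludge at digester temperature for one to two weeks.
2. In the chamber, add about 2 mL of granules to 48 mL of reduced bicarbonate medium. Seal with butyl stoppers and flush with 80:20 N2/CO2 to remove hydrogen.
3. Try 0.5, 1 and 2 mM sodium oleate, plus unfed controls, measuring methane on Fridays. Choose the highest dose without a prolonged lag.
4. Run labelled and unlabelled triplicates. At 2 mM, each bottle takes about 30 mg, so two attempts fit. Dissolve free acid in warm, equimolar NaOH.
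5. Sample granules at roughly a quarter, half and three quarters of expected methane (about 30 mL at 2 mM), and freeze immediately at −80 °C. Early samples limit cross-feeding.
6. Bead-beat, extract RNA and treat with DNase.
7. Spin 500 ng in caesium trifluoroacetate with about 3.5% formamide, starting near 1.80 g/mL, at 130,000 g and 20 °C for about 60 hours. Your fixed-angle rotor is suitable.
8. Collect 12 to 15 fractions, measure density, precipitate with isopropanol and run 16S RT-qPCR. Sequence cDNA from heavy (around 1.82 g/mL) and light fractions of both treatments.

Order the caesium trifluoroacetate now, as supply can be difficult. DNA-SIP in CsCl is your fallback.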